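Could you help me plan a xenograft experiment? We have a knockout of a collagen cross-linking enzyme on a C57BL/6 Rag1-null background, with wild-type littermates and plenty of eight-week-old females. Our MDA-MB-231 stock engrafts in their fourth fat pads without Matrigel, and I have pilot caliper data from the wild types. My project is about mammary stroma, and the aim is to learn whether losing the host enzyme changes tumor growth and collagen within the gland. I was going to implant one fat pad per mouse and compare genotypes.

Your design fits your aim. I would add flank groups if you wanted to decide whether the enzyme matters to tumors generally, or to recommend these hosts for subcutaneous work. A host effect can show at one site and be undetectable at the other. But you are asking about the mammary gland itself, and a flank result would not change that answer. Go ahead with the fat pad.

1. Choose the smallest volume ratio that would matter biologically. Use it with your pilot's variance in log volume to set group sizes, allowing for a few losses.

2. Use age-matched female littermates, house the genotypes together, and code the animals so that surgery and measurement are blind.

3. Implant the dose that worked in your pilot. A usual starting point is 2.5 million cells in 100 µL of phosphate-buffered saline. Continue to omit Matrigel, since added matrix might obscure a stromal difference.

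4. Give both genotypes the same cell preparation on each surgery day, in random order, with your approved anesthesia and analgesia.

5. Measure twice weekly for four weeks, or until a humane endpoint, and calculate volume as length × width²/2. Fix the main comparison in advance at around day 21, adjusting from your pilot, because ulceration and necrosis develop above roughly 500 mm³.

6. Model log volume against genotype, time and their interaction, with mouse as a random effect. Report the knockout-to-wild-type ratio with its confidence interval.

7. Stain collagen in comparable regions of each tumor. Nest images within tumors in the analysis, since several fields from one mouse are not independent replicates. A collagen change accompanying slower growth would not by itself establish the cause.

8. State the conclusion for this line in the fat pad at your dose and time. A narrow interval around one would argue against a sizable growth effect there, while a wide one would leave the question open.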